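A tube of cattle blood spends the working day at 4°C. Inside it, short-lived white cells called neutrophils are entering programmed death despite the cold. Tested that evening, they make the animal's defences look weaker than they were at bleeding.

A long chitin fragment applied to Medicago roots changes faster still. Root enzymes chop up about half within ten minutes, leaving less potent pieces, so the plant's sensitivity is underrated. In each case, a process that nobody has stopped depletes the very thing being tested.

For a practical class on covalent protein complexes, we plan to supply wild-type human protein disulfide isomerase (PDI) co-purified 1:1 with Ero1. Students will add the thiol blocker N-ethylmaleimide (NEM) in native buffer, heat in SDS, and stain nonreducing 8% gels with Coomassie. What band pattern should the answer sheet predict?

Ask what is still active after the supposed stopping step. NEM offers the same false reassurance as the refrigerator, while PDI's resolving cysteine, next to the linking one, does the cutting. It apparently escapes NEM by burial and attacks once unfolding begins. Expect strong monomers and a weak linked band, perhaps a sixth of the total, which students could misread as noncovalent binding. That size is particular to this complex. A tighter timetable rescues neutrophils and an inhibitor protects chitin, but here the loss accompanies denaturation, even with extra blocker.

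1. Include a reducing lane to show the 1:1 ratio.
2. Also supply complex with PDI's resolving Cys400 changed to alanine.
3. Give both 20 mM NEM for 10 minutes, then nonreducing SDS at 95°C for 5 minutes.
4. Expect roughly nine-tenths linkage in the mutant, at the same band position, though it may stabilise a transient bond.
5. Have students report the wild-type value as a lower bound beside both controls.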